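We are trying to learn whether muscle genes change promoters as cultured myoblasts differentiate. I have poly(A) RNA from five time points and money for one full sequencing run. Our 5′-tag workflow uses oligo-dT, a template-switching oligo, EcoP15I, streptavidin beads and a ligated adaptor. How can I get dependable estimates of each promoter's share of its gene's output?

Those shares become noisy when counts are low, so protect your usable depth before making any cDNA. Buy the oligo-dT primer with 5′ biotin-TEG, just like the switching oligo. Use that modification on both primers for the short PCR that makes double-stranded cDNA, too.

You might expect cleaner libraries from labeling the switching oligo alone. In practice, the unmodified primer can form byproducts that survive purification and consume reads, and modifying it suppresses them. Your beads will pick up poly(A) ends as a result, so run the final PCR from the ligated adaptor and a handle exclusive to the switching oligo. Those ends should then fail to amplify exponentially. If your oligos currently share a handle, redesign them first.

The size of the improvement has not been established. Sequence a small pilot and count reads matching the reverse-transcription primer on either strand before any filtering.

After the full run, divide each promoter's tags by the total across that gene's promoters. Compare those shares over time using replicates, and confirm important shifts with first-exon-specific qRT-PCR.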